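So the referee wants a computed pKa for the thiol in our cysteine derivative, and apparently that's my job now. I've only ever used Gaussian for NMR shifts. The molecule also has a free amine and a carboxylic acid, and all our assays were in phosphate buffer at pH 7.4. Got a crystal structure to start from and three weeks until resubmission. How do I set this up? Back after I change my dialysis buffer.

I'd calculate the pKa relative to cysteine, which cancels much of the error that puts absolute thiol values several units off. Three weeks is enough.

At pH 7.4, start with the carboxyl group deprotonated and the amine protonated, and calculate the thiol and thiolate forms of both your derivative and cysteine. Check the crystal structure's hydrogens, and leave out the phosphate. Search conformers for all four species, for example using CREST with implicit water, and keep those within about 3 kcal/mol, since the crystal conformation may not dominate in solution.

A suitable Gaussian route is #p wB97XD/6-31+G(d,p) Opt Freq SCRF=(SMD,Solvent=Water) Int=UltraFine. With no other charged groups, use charge 0 for the thiol and -1 for the thiolate, both singlets. Keep the solvent on throughout to preserve the zwitterion. Check that there are no imaginary frequencies and that no proton has hopped from nitrogen to sulfur.

Take the "Sum of electronic and thermal Free Energies" from each output and combine conformers by Boltzmann weighting. For each compound, ΔG is the thiolate value minus the thiol value, multiplied by 627.5 to give kcal/mol. At 25 °C, your pKa is 8.5 + [ΔG(derivative) - ΔG(cysteine)]/1.364. The 8.5 is cysteine's microscopic thiol pKa with the amine protonated, whereas the familiar 8.3 mixes thiol and amine ionization. Because those overlap, repeat with the amine neutral, using about 10.0 as the reference.

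Spend the first week testing the procedure on cysteamine and penicillamine. If they miss experiment by more than a unit, add three explicit waters around the sulfur in every species. Report these checks with your result, and expect about one unit of uncertainty, which makes any thiolate fraction at pH 7.4 rough.

If you have spare compound, a UV titration following thiolate absorbance near 240 nm in degassed buffers takes an afternoon and would strengthen your reply, provided the rest of the molecule absorbs little there.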